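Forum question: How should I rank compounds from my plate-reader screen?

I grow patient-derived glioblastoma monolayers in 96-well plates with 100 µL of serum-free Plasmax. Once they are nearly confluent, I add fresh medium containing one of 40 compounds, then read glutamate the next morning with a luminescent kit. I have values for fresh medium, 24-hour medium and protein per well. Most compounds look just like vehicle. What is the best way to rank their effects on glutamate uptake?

Best answer: Rerun the screen with much earlier readings before ranking anything. Plasmax supplies about 100 µM glutamate, which these cells can remove in roughly 3 hours. A compound that halved uptake would still leave an empty well by morning. Your reading probably reports how much you supplied, with the vehicle wells sitting near zero for some 21 hours.

Start with a vehicle pilot at your screening density. Collect separate wells at 0, 0.5, 1, 2, 3, 6 and 24 hours, each with a cell-free partner. Correct for cell-free changes and fit the initial straight decline. Multiply the fall in µM per hour by 0.1 mL and divide by mg of protein to get nmol per hour per mg.

You want several points comfortably above the kit's detection limit, and a slope that barely moves when you omit the last. Failing that, read sooner or add more medium. Then rank the compounds by their slopes within that window.

Labs disagree on how fast clearance is, so let your pilot settle the timing.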